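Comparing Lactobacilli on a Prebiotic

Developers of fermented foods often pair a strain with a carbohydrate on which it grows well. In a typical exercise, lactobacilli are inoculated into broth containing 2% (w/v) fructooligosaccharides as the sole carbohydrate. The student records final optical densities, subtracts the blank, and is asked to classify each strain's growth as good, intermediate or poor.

An experienced microbiologist notices that every culture received the same high dose. Biomass does not always level off with excess oligosaccharide. It can pass through a maximum, leaving the 2% culture little more than half as dense as the best one. Evidence for this is limited and comes from bifidobacterial growth on 2′-fucosyllactose, so other pairings need their own check.

Before classifying, grow a known utilizer and several strains at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%. Hold the inoculum and broth strength fixed, add no-sugar and lactose controls, and record about 72 hours of growth in biological triplicate. Graph corrected final OD against dose. Screen near the maximum, since too little sugar also lowers yield, and retain a second dose.

Any strain headed for an intermediate or poor grade needs the whole series and an independent repeat of its peak. Report its shortfall, 1 − (screening OD / peak OD), with both doses and any change of class. Acidification should not be presumed, because a simple acid ceiling cannot explain why more sugar gives less biomass.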